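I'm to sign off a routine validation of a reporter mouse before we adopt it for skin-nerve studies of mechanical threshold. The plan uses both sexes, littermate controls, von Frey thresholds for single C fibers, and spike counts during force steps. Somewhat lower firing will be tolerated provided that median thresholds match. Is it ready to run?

Acceptance here depends on two numbers agreeing, and those numbers can take only a handful of values. Agreement comes cheaply under those conditions, because unequal quantities get rounded to the same result.

Our filaments could give reporter and control fibers one median even with thresholds 50% apart. I would then excuse lower firing as a purely suprathreshold quirk, and approve a line that is abnormal in the property we intend to study.

It needs one amendment, since matching filament medians can't certify normal thresholds. I'll add a continuous, feedback-controlled ramp, starting at 0 to 100 mN in 10 seconds with the same tip for both genotypes, and note the force at each fiber's first spike. That probably discriminates better, though the support is indirect. We'll set an acceptable threshold ratio beforehand, and pass the line only if the whole confidence interval falls within it.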